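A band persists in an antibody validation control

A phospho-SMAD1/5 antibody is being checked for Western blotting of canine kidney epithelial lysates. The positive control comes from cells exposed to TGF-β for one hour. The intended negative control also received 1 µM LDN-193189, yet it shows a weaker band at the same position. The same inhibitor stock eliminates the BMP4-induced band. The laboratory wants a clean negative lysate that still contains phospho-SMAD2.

The band may be real phospho-SMAD1/5, so do not reject the antibody yet. LDN-193189 blocks the TGF-β response incompletely, possibly because TGFBR1 can phosphorylate SMAD1/5 bound to inactive ACVR1. Remake the lysate using 1 µM LDN-193189 together with 0.125–0.25 µM SB-431542, which should clear the residue and preserve most phospho-SMAD2. Avoid 10 µM SB-431542, which removes both signals. These concentrations derive from human and mouse mammary lines, so titrate in the canine cells for the least SB-431542 that restores the unstimulated baseline with phospho-SMAD2 nearly intact.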